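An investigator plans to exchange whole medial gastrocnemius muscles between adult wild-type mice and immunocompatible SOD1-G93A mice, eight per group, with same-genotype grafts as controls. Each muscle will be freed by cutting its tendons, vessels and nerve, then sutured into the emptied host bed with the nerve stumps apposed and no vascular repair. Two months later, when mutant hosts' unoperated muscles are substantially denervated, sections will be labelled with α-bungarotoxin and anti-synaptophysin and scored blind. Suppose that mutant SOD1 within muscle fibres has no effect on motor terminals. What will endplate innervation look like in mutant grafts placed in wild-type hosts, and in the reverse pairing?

I first ask what separates a graft from ordinary muscle besides genotype. Without vascular repair, most fibres die and regenerate, largely from donor satellite cells, while host axons regrow to the old endplates. Some sites will stay vacant through surgery alone. Same-genotype grafts share that injury, so they provide the right baseline. Host cells could dilute the graft's genotype, but if fibre genotype has no effect, that cannot change the prediction.

Does the injury really cancel across hosts, though? Mutant axons may regenerate less well, or the more resistant motor neurons may preferentially reinnervate the graft. The first would widen the gap and the second would narrow it. Erasing it would require nearly complete protection while unoperated muscles are substantially denervated, which seems unlikely. Either effect also applies to both graft genotypes within a host type.

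I therefore expect innervation to follow the host. Mutant grafts in wild-type mice should be well reinnervated, with synaptophysin covering most bungarotoxin-labelled endplates, like wild-type control grafts. Wild-type grafts in mutant mice should show many vacant or partly occupied endplates, like mutant control grafts, although this endpoint cannot distinguish failed reinnervation from later withdrawal.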